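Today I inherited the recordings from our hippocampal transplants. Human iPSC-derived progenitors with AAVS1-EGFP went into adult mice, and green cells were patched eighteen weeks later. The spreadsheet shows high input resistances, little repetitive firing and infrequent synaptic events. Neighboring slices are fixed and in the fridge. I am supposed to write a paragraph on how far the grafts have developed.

Grafted cells can stop expressing EGFP as they become neurons, even from AAVS1. My spreadsheet could therefore be missing the mature, connected ones. The evidence is slight, so I need my own count.

I'll pick out neurons by human nuclear antigen and MAP2, blind to green, then ask what fraction per mouse has enough native signal for patching. DCX will show whether visibility favors younger cells. If many are dark, I'll request recordings from those, with fills to verify human origin. Meanwhile, my paragraph can describe only the EGFP-positive population.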